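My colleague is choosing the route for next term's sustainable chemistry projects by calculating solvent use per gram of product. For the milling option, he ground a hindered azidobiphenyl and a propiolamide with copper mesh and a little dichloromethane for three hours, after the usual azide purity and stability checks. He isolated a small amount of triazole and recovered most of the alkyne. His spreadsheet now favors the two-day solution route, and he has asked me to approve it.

I would hold off, because his ratio divides by a yield that may be several times below what mesh can deliver. Even metallic copper can benefit from sodium ascorbate, and hindered partners may be far from finished at three hours. He should repeat the reaction with and without one equivalent of ascorbate, taking quantitative NMR readings at three, six and eight hours and going longer if product is still accumulating. The evidence is narrow, so he should recalculate solvent use from his own best isolated yield before choosing a route.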